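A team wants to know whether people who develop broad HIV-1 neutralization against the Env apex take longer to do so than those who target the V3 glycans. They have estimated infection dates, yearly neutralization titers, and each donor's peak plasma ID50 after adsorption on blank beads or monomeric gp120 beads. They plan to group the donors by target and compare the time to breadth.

Suppose activities add, and beads remove a fraction f. Control ID50 divided by treated ID50 then equals 1/(1 − f). This ratio measures capture, so poorly captured V3-glycan (N332) antibodies give values near one, just as apex antibodies can. Grouping by adsorption could therefore misplace up to half of the N332 donors and distort the timing comparison.

Instead, test every plasma against single and double N332-supersite glycan knockouts in at least four pseudovirus backgrounds. Let consistent titer losses override adsorption before grouping. Findings differ across labs, so check the disagreement rate locally.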